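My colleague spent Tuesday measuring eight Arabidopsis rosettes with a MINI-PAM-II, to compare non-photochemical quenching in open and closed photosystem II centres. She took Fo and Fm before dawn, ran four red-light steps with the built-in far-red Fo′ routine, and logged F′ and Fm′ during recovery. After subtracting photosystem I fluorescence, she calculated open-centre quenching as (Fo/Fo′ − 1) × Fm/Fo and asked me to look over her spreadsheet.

Her formula is right, but this instrument's far-red can strengthen the measuring light, lifting Fo′ and concealing substantial quenching. She should measure an inert fluorescent standard at Tuesday's settings, then divide every far-red reading by its on/off signal ratio before subtracting photosystem I.

To verify the recalculation, she should regress Fm/F′ − 1 on Fm/Fm′ − 1 for each leaf, using only points with reopened centres. Each pair is nearly simultaneous, so the slope gives an open-to-closed quenching ratio that relaxation cannot explain. Her corrected direct ratio should agree.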